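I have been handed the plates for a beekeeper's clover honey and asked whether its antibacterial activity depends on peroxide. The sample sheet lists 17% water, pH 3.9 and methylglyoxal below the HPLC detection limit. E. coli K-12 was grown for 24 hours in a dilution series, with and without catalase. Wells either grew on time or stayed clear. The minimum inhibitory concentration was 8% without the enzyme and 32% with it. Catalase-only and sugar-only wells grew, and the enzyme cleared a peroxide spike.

Can I credit this shift to peroxide? That reading becomes doubtful in honeys such as manuka, because catalase can also weaken inhibition by methylglyoxal. There I would need matched methylglyoxal controls, with and without enzyme. This honey has none detectable, so there is no such inhibition to relieve, and the usual interpretation holds.

Growth is all-or-nothing, so I will compare the minimum inhibitory concentrations directly. I will report that catalase raises the value fourfold, that inhibition at the lower concentrations depends on peroxide, and that some non-peroxide activity remains at 32%.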